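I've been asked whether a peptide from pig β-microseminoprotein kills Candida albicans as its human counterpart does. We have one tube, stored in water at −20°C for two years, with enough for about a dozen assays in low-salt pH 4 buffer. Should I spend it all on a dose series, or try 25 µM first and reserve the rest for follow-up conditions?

One old sample will be speaking for a whole sequence. If it has acquired a bound inhibitor, adding more sample adds more inhibitor too, so even a flat dose curve may prove little.

The human peptides can go quiet in storage, probably from trace calcium, despite an acidic assay with none added. That is only a suspicion for this pig fragment, but I could mistake a freezer effect for a species difference.

I'll take the single dose, then. EDTA restores the stored human peptides, so if killing is weak, the reserve goes to 25 µM peptide premixed with 25 µM EDTA, in replicate, for four hours at 37°C. I'll count colonies against EDTA alone, with active human peptide plus EDTA as the positive control. Masked activity should show up as extra killing. Before reporting a negative, I'll also try 50 µM EDTA with its own control.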